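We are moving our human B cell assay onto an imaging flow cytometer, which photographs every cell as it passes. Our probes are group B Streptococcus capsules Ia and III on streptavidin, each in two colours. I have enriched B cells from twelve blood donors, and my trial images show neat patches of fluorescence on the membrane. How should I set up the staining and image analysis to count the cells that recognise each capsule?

Most people would begin by accepting cells whose two probe colours overlap on the membrane. That helps reject debris, but a picture cannot tell you which receptor holds the probe. Both capsules bear α2,3-linked sialic acid, and B cells binding it through Siglecs can also show overlapping colours. Enrichment, a dump channel and a streptavidin decoy all leave those cells in place.

The most useful change comes before imaging. Once surface markers are stained and washed, add 10 µg/mL unlabelled anti-Siglec-9. A reasonable starting incubation is 15–20 minutes on ice. Without washing, add both capsules for 30 minutes on ice, then wash and acquire.

Use four distinct fluorochromes, two per capsule. Among focused, live, single B cells, score a serotype only when its two channels are positive and the other two are negative. Tabulate cells carrying both capsules separately, since some may be truly cross-reactive.

This block has had little testing, so image an unblocked portion from the same donor. Blocking should thin out the four-colour cells while sparing those with one correct pair.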